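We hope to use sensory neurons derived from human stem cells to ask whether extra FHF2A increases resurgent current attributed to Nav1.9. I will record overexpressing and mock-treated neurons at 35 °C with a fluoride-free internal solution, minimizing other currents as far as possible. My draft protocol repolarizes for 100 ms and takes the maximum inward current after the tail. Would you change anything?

Lengthen the repolarization first. In HEK293 cells at room temperature with internal fluoride, human Nav1.9 gives a brief resurgent hump with A-type FHFs, plus a slow, sustained current that occurs without them too. An unrestricted maximum can confuse the two. That pattern is not established for warm, fluoride-free neurons, so check your own.

From −120 mV, apply +30 mV for 20 ms and repolarize for a full second to between +10 and −100 mV. Do this in both groups, since FHF2A might enlarge a slow current that is barely visible in mock cells. Correct for linear leak using voltages where channels are closed. Any late current you find is a reason to split the analysis, though this check cannot identify its source.

If everything decays to baseline and stays flat, keep your original measurement. Otherwise, overlay normalized traces and measure any early hump before the slow rise, trying 4 ms as a starting boundary and accepting that it may miss the peak. Normalize to the transient peak at −30 mV, leave the slow current unsubtracted, and give its amplitude after 990 ms separately.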